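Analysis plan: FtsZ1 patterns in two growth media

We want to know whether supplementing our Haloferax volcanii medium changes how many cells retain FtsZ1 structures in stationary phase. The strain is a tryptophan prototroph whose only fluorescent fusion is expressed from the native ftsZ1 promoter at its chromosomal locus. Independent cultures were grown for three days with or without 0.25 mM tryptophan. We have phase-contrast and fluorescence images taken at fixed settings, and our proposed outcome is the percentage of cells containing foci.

We will use the percentage as proposed. That outcome can mislead when a stable, assembling fusion is driven by a tryptophan-inducible plasmid promoter and the score is read as an expression level. In that arrangement, stationary-phase leakage yields faint spots, while sustained induction yields far brighter bodies that are probably aggregates, and both count as positive. Here the fusion is made from its native promoter. The supplement is simply a change of medium, and there is no inducible construct to leak or overproduce protein. An inducer titration and a regrowth series to clear leaked protein are therefore unnecessary.

The analysis will proceed as follows.

1. Conceal the medium labels and segment cells in the phase-contrast images.
2. Apply one detection threshold throughout, scoring foci and midcell rings separately.
3. For each culture, divide the number of cells with foci by the number scored and multiply by 100.
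4. Estimate the difference between media with a confidence interval, treating cultures as the replicates.

We will interpret this difference as the effect of supplementation on how often stationary cells contain detectable FtsZ1 foci.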